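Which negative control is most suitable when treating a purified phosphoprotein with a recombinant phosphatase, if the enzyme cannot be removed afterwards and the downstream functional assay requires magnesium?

I'd use a catalytically inactive version of the same phosphatase, purified identically and added at the same concentration. It matches the carried-over protein, buffer and contaminants, and needs no EDTA, which would chelate your magnesium. Where the enzyme has a catalytic nucleophile, mutate that, for example Cys to Ser in a tyrosine phosphatase.

Confirm by intact mass or Phos-tag gel that your protein stays phosphorylated through both the treatment and the assay. Mutants that look dead on pNPP can retain meaningful activity at high concentrations. Some also trap their substrate, so keep the enzyme at around 1:20 to 1:100 and compare with a buffer-only sample.

If you have no mutant, use enzyme pretreated with an inhibitor that tolerates magnesium, such as 1 mM activated orthovanadate for tyrosine phosphatases or 1 µM microcystin-LR, in excess over enzyme, for PP1 and PP2A. Add the same inhibitor to the active reaction at the end, so that the tubes differ only in order of addition, and check that your assay tolerates it. Avoid fluoride, which complexes magnesium. Heat-inactivated enzyme is a weaker fallback because it can aggregate or regain activity.

Whichever you choose, also run the assay with active phosphatase but without your protein, ideally with a known amount of product, since it may dephosphorylate assay components or erase the signal.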